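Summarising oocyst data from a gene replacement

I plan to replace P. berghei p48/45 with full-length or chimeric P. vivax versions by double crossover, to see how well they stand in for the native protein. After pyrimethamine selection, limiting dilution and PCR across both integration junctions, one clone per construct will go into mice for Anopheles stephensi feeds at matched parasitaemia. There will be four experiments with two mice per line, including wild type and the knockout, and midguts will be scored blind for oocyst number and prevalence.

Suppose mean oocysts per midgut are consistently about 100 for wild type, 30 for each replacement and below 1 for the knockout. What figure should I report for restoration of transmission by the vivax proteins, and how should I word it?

The obvious reading is that each vivax protein supports about 30% of wild-type oocyst production. Subtracting the knockout background barely changes this, since (30 − 1)/(100 − 1) is about 29%.

With one clone per construct, an unrelated defect acquired during cloning, such as poor gametocyte production, could make a fully functional replacement look partial, and matching parasitaemia wouldn't correct for it. However, the full-length and chimeric lines come from separate transfections, so both would need to have acquired defects that happened to leave them at the same level. That is much less likely than partial complementation. Such a defect also couldn't explain their rise above the knockout. Variation between feeds is an unlikely explanation too, given consistent results across four blindly scored experiments.

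The straightforward reading holds, so report about 30%. Calculate the ratio to wild type within each experiment, base the confidence interval on those four experiments, and give prevalence separately, since the proportion of mosquitoes infected need not fall in step with oocyst number.

You could write: “Full-length and chimeric P. vivax P48/45 each partially restored transmission of P. berghei lacking its native protein to An. stephensi. Mean oocyst intensity reached approximately 30% of wild type (about 30 versus 100 oocysts per midgut), compared with less than 1% for the knockout, across four independent experiments.”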